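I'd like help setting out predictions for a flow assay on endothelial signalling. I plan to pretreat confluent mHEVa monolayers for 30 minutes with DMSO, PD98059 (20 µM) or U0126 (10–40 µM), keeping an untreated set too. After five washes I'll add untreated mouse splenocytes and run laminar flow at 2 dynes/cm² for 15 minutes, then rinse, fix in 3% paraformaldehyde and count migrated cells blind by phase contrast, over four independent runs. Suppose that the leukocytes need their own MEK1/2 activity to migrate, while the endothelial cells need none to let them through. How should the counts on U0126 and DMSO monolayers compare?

Your DMSO control matches the solvent exposure, but it cannot cancel drug carried over to the splenocytes. Since they need MEK1/2, enough residual U0126 would reduce migration and falsely implicate the endothelium.

The leukocytes would need sustained exposure to roughly micromolar drug, or somewhat less. Even if each wash left a generous tenth behind, five washes would reduce 40 µM to about 0.4 nM. U0126 is lipophilic, so the cells could retain more than this calculation implies and release it later. However, a monolayer is a tiny reservoir, the drug binds reversibly and leaves during washing, and flow keeps diluting whatever escapes. Enough transfer to inhibit the leukocytes is therefore unlikely.

The highest dose could also affect the monolayer independently of MEK, but it would have to alter adhesion or junctions appreciably. That is unlikely after only 30 minutes followed by washout.

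You should predict about equal migrated counts on U0126 and DMSO monolayers, with no dose trend from 10 to 40 µM, and similar counts in the PD98059 and untreated sets. The leukocytes keep the MEK activity they need, while the treated endothelium can do without it.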